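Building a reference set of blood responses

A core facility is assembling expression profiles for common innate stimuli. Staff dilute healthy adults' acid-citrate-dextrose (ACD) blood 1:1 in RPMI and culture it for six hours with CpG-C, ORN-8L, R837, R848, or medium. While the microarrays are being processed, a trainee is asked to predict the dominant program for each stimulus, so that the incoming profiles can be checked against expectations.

A hasty prediction would label all four as interferon inducers, and sound arrays might then be rejected. Ligand chemistry and sample matrix matter alongside the receptor. Here, predict IL-1/NF-κB inflammation for the oligonucleotides CpG-C and ORN-8L, with little or none of the interferon they elicit from isolated mononuclear cells. Predict interferon for the small molecules R837 and R848, with inflammation too for R848.

Score each program separately as the percentage of its genes induced at least twofold over donor-matched medium. Published findings are mixed, so verify the pattern using blood and mononuclear cells from the same donors.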